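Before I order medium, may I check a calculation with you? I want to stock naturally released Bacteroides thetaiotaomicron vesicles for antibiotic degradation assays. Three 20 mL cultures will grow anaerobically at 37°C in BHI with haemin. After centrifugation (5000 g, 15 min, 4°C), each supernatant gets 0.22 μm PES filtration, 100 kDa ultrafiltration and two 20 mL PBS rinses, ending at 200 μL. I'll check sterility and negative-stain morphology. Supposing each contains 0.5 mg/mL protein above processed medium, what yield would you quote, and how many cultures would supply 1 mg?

Let's follow the vesicles from the culture to the protein reading. They accumulate in the broth during growth, and the spin removes cells along with any vesicles still attached to them. Could it also create fragments that you would count as released vesicles? That would require substantial envelope breakage, and 5000 g for 15 minutes in the cold is an ordinary harvest that leaves these cells essentially intact. Pelleting can disturb surface material, but it is very unlikely to rival a whole culture's worth of natural shedding. Harvesting by early stationary phase will also limit debris from lysis.

Free vesicles mostly remain in the supernatant. The 0.22 μm filter takes out remaining cells, aggregates and some of the largest vesicles, and a further share sticks to the ultrafiltration membrane. These losses could be appreciable, but they all occur before you measure the concentration, so you should not subtract them again.

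The remaining question is whether the retained protein belongs to vesicles. Most BHI peptides and small secreted proteins pass through 100 kDa, and each rinse dilutes freely passing material roughly a hundredfold if you return to 200 μL. Your processed medium blank accounts for retained broth components. Some large bacterial complexes may remain, but they would have to be abundant enough to rival the vesicles to upset your planning, which is unlikely and should be apparent in the negative stain.

I would quote 0.5 mg/mL × 0.2 mL, or 100 μg of vesicle-preparation protein per 20 mL culture, equivalent to 5 μg per mL of culture. Your three cultures will give 300 μg, and ten cultures, totalling 200 mL, will supply 1 mg. Ordering enough for about twelve, plus the medium blank, will cover what you use for protein, sterility and microscopy checks.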